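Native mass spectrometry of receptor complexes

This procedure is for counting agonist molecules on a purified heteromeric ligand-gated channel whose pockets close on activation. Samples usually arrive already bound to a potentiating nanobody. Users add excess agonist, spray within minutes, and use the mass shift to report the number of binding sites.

1. Request nanobody-free receptor too, because a potentiator added first may shut empty pockets and lower the count despite excess agonist.
2. Flag each pocket whose lid belongs to a contacted subunit, since even a small, distant contact may close it.
3. Run agonist-first and nanobody-first samples with identical settings, so that ligand losses in the instrument are comparable.
4. Count sites from the agonist-first sample, where pockets could fill freely.
5. Check whether any nanobody-first shortfall matches the flagged pockets, because this explanation remains tentative.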